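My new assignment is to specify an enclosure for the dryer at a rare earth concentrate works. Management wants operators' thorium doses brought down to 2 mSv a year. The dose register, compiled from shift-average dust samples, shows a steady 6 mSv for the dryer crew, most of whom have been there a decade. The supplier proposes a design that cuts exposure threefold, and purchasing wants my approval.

A threefold cut only works if 6 mSv is right. If the true dose were 18, we would buy the enclosure and still be at 6. Air records can be that far out, so I want the baseline checked in the operators themselves.

After confirming detectability, I will arrange several 24-hour urine collections per veteran for ICP-MS, with unexposed controls for diet. Net excretion divided by the current ICRP prediction for 1 Bq/day gives average daily intake. The model needs each person's service, Type S absorption, nose breathing and our measured particle size. I will compare the answer with the same decade of air data. Slower dissolution could raise the urine-based dose considerably, so I also want lung counts if they are sensitive enough.

On the plant floor, I need to verify that the samplers catch coarse dust, that self-absorption is corrected, that nobody's tasks set them apart from the crew, and that the breathing rate fits the labour.

Once the estimates are reconciled, the required reduction is the highest individual dose divided by 2 mSv, with a margin for uncertainty.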